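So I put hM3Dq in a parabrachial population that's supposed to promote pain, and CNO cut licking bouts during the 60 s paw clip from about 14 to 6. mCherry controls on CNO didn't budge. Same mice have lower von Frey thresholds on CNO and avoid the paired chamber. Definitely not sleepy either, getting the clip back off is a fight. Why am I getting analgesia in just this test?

You probably aren't getting analgesia. Lower thresholds, place avoidance and a fight over the clip suggest that activation makes the stimulus more aversive. A strongly responding mouse shakes the clipped paw, which probably leaves less opportunity to lick, so licking can fall with either more pain or less. Running, jumping or struggling can compete too, and parabrachial activation can drive those defensive responses.

Rescore the videos blind, timing paw shaking as a main outcome alongside licking. Include biting the clip, guarding, running, jumping and freezing, using durations and latency to the first response of any kind. Plot shaking against licking for each mouse. An equally fast or faster response, with shaking or escape replacing licking, supports this explanation. Check total licking time too, because six long bouts can outlast fourteen short ones.

Next time, keep scoring for about five minutes after the clip comes off, since sensitized mice can keep licking while controls soon settle. More shaking plus prolonged licking afterwards indicates a heightened response. Film a period on CNO before applying the clip to see whether activation alone provokes shaking, licking, escape or freezing. You can also try a weaker clip and a lower CNO dose, perhaps a third of the current one, with the same mCherry controls. If competition is responsible, licking may recover or exceed control levels.

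If all responses to the clip, including shaking, are delayed and reduced with movement intact, then consider real descending inhibition recruited by intense threat. Naloxone can test the opioid part of that, although a negative result leaves nonopioid mechanisms open. For now, report the finding as fewer licking bouts, alongside what the mice did instead.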